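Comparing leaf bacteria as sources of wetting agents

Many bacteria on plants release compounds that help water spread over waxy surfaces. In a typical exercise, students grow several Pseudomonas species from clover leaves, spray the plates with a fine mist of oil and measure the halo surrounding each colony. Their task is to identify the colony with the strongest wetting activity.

Picking the widest halo may select the wrong isolate, because poorly soluble surfactants can remain near the colony however active they are. Test colony extracts too, since these need not cross agar. Vortex an unsprayed colony of the same age in 500 µL of sterile water for 10 seconds, pipette 20 µL onto Parafilm and measure the diameter one minute later, alongside water and 1% SDS. Wider drops indicate more recoverable activity, while wider halos indicate greater reach. The frequency of misranking is unknown, so report both for every isolate.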